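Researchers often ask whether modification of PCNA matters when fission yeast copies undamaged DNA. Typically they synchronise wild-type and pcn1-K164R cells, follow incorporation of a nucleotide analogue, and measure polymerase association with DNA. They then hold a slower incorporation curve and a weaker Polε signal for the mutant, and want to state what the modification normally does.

Every measurement from a substitution mutant reflects both the modifications it prevents and any harm done to the protein. Call the effect of lost ubiquitylation U, other consequences of the substitution A, and other consequences of deleting the ubiquitin ligase R. In a simple additive picture, the defects relative to wild type are:

K164R = U + A

rad18Δ = U + R

Double mutant = U + A + R

The first line alone cannot give U. Measure all three, and accept a ubiquitylation phenotype only when the singles share it and the double is no worse. Add pli1Δ to test whether A includes lost SUMOylation.

For bulk progression, the rad18Δ defect is near zero. For bound Polε, neither ligase deletion has a detectable effect. Both K164R defects therefore fall under A and probably reflect impaired PCNA, although redundant modifications remain possible.

To find U, examine rad18Δ more finely, comparing local replication with wild type at equal overall incorporation. Expect delayed late regions, accompanied by reduced PCNA on chromatin and more single-stranded gaps. Evidence across laboratories is mixed, so establish these terms afresh in your strains, and especially in another species.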